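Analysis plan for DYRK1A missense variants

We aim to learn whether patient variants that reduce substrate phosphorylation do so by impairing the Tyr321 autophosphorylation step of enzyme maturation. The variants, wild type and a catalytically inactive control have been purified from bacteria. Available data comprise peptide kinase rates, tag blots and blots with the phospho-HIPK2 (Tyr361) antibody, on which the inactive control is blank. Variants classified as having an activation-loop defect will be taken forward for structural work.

Classifying variants by band intensity could assign the wrong mechanism, because this antibody also detects bacterial DYRK1A-Y321F. A strong band could conceal a Tyr321 defect, and a weak one could reflect losses elsewhere. The inactive control lacks all autophosphorylation and cannot separate these cases.

We will therefore test antibodies against wild type, inactive enzyme and Y321F expressed in parallel. An antibody qualifies only if it detects wild type alone while Y321F demonstrably autophosphorylates elsewhere. If none qualifies, classification will rest on tandem mass spectrometry, and existing blots will be reported as tyrosine autophosphorylation.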